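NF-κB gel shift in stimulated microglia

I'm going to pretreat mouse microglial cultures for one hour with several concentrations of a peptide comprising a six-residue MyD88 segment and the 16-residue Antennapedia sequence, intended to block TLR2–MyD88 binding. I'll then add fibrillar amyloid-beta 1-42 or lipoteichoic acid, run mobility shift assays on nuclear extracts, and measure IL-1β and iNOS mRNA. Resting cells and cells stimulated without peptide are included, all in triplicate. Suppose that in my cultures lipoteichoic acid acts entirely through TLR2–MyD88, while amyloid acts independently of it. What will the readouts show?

Let's draw two routes into NF-κB. Lipoteichoic acid goes through TLR2 and MyD88, while amyloid, by our assumption, takes another route. Both lead to nuclear NF-κB and to IL-1β and iNOS transcription. Our peptide targets the receptor–adaptor contact, upstream of where they meet, and an hour is a reasonable time for it to enter the cells.

We should ask whether the Antennapedia carrier, 16 of the 22 residues, could quiet microglia by itself. It is cationic and interacts with membranes, so at high concentrations it can disturb cells. To change our answer, though, it would have to suppress activation substantially at the same doses at which the MyD88 segment works. At the usual low micromolar levels this carrier is generally well tolerated, and trouble is more likely at tens of micromolar. We also have a built-in check, because general dampening or toxicity would lower the amyloid response too.

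Could the positive carrier instead bind the negatively charged lipoteichoic acid and mimic selective inhibition? Some binding is plausible, but it would have to neutralize much of the stimulus despite salt, competing medium components and cell surfaces. That is a less likely explanation than the intended block. A carrier-linked scrambled segment would help establish sequence specificity, but it doesn't alter our prediction.

We therefore expect resting cells to show a faint NF-κB shift and little IL-1β or iNOS mRNA, and both stimuli alone to raise all three. Provided the peptide engages its target, increasing doses should weaken the shifted band and lower both transcripts toward resting levels in the lipoteichoic acid cultures. The amyloid cultures should stay close to their no-peptide values across the nontoxic range. If both responses fall only at the highest dose, we should check viability before attributing that fall to TLR2–MyD88.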